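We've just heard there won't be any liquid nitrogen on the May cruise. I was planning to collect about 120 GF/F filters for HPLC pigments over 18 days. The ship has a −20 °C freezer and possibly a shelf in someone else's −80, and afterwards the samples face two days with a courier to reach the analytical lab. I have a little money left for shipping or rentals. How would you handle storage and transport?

I'd secure that −80 °C shelf in writing and spend the money on dry ice shipping. Your 120 filters need only two or three cryoboxes, and pigments keep well for months at −80.

Filter in dim light under gentle vacuum, below about 20 kPa. Fold each filter sample side inward, blot the outside, wrap it in labelled foil and freeze it immediately. An aluminium block kept in the freezer speeds this up.

For the courier, bury the boxes in 10 to 15 kg of dry ice in a thick, vented foam shipper, aiming for four days of cover. Arrange dry ice delivery to the dock, confirm the courier accepts it (UN1845), and send on a Monday or Tuesday with the lab expecting it.

If the shelf falls through, rent a portable −80 freezer. A dry shipper charged ashore is another option, if the ship allows it, and also covers transport, but its hold time must exceed three weeks with regular opening, which many cannot manage.

Use the −20 only as a stopgap, ideally for a few days at most, since longer storage degrades pigments and shifts their ratios. If it is all you have, log storage times, move the filters to dry ice at the dock, and ask the lab to report chlorophyll degradation products.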